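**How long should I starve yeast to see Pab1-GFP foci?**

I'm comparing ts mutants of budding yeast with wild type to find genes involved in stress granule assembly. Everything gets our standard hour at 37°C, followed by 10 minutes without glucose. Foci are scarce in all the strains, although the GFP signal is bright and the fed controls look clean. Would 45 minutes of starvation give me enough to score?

**Best answer**

Leave starvation at 10 minutes and reduce the preheating. Your standard hour can suppress glucose-deprivation granules even in wild type, leaving nothing for a mutant to fall short of. Clean fed controls can't rule that out. Switching to an unheated reference alone would just make healthy mutants look impaired.

Going to 45 minutes could make matters worse. These granules appear in roughly 10 minutes and may be breaking up by 30, and late images also give sluggish mutants time to draw level.

First find out what your wild type tolerates. Run the complete protocol with 0, 10, 20, 30 and 60 minutes of preheating, and work out:

Induction = % of starved cells with foci − % of fed cells with foci.

Choose a duration that preserves nearly all the unshifted induction. Do run this check, because the advice comes from one lab's experience in rich medium, and the onset and strength of suppression aren't well mapped.

Then redo the comparison:

1. Raise each strain to mid-log at 25°C, reserving half as the unshifted control.
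2. Spin down the remainder and give it about **10 minutes in glucose medium prewarmed to 37°C**.
3. Exchange into warm glucose-free medium for 10 minutes, with a glucose-containing wash alongside. The warmth should help keep the protein inactive, but counts toward total exposure. Treat the reserved half likewise at 25°C.
4. Photograph without delay and blind-score a minimum of 100 cells per condition from each of three independent cultures.
5. Fit induction against genotype, temperature and their interaction. You want mutants whose drop on shifting clearly exceeds wild type's.

Should wild type still struggle, trim or cool the shift further.

For mutants showing no defect, incomplete inactivation remains possible. Try 33°C for an hour, or promoter shutoff with around 2.5 hours of doxycycline, both of which permit granules. A negative only counts once you've shown that the protein or its function was lost.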